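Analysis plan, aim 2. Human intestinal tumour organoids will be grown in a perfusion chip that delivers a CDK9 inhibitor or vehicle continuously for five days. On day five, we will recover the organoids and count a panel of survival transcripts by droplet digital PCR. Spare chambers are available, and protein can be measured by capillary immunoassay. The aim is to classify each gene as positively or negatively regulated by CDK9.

We will measure both the transcripts and CDK9's target, polymerase II phospho-Ser2, at three hours, daily and at harvest. Day five alone could give the wrong sign, because phosphorylation can recover despite a steady drug supply, and transcripts can rebound even without that recovery. At each time, we will normalise phospho-Ser2 to total polymerase II and divide treated by vehicle. Genes will be provisionally classified from the earliest sample with a ratio clearly below one. Later reversals will be reported as possible compensation, whatever the ratio is by then.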